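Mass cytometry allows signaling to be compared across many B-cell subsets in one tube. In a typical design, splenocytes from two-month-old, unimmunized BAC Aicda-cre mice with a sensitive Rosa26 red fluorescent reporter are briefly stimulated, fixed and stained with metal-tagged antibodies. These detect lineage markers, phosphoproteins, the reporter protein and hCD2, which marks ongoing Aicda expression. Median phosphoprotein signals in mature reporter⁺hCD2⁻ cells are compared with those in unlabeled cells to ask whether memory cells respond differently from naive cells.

This comparison may largely set naive cells against other naive cells. Low Aicda expression during development can activate the reporter without detectable hCD2, and the label remains after the cells mature and lose CD93. Their signals can then determine the median, whatever instrument reads them. The first and third steps below matter most.

1. Quantify developmental labeling in an unstimulated aliquot from every animal. Divide the reporter-positive fraction of transitional T2 cells by the corresponding fraction of mature non-germinal-center cells. Given steady labeling and equal survival, the quotient approximates the developmental share. A value approaching one means that the reporter alone says little about memory. Cre-negative samples establish only the staining threshold.

2. Define a parent population. From live single cells, select CD19⁺B220⁺CD138⁻ events lacking other lineage markers, including CD3, as some T cells carry the label. Narrow successively to CD93⁻CD43⁻, CD38⁺GL7⁻ and reporter⁺hCD2⁻ events.

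3. Require a memory feature unrelated to the reporter. Analyze IgM⁻IgD⁻ events, preferably positive for IgG or IgA, as switched memory. For unswitched memory, remove marginal zone cells and separately analyze IgM⁺ events with CD73, CMD80-equivalent costimulatory staining (CD80) or PD-L2. State that memory cells without these markers are omitted.

4. Meet any shortage of events by pooling animals, leaving the boundaries unchanged. Another option is to immunize and include an antigen probe at least four weeks later.

5. Validate the definition on a parallel fluorescence sort, because mass cytometry destroys the cells. Sequence the JH4 intron from the candidate subsets, unlabeled naive cells and germinal center cells. Compare the proportions of mutated sequences, since a small minority can inflate the mean. The result indicates enrichment and does not establish purity.

Developmental labeling has not been equally prominent in all laboratories, and it may be much lower with insensitive reporters or tamoxifen-pulsed drivers. Repeat the first step whenever the driver, reporter or age changes.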